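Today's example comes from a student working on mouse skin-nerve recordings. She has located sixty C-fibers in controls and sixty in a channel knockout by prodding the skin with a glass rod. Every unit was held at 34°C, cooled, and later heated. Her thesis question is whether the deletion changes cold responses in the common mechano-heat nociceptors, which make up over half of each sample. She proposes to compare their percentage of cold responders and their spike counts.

Data like these arise by drawing mechanosensitive fibers one at a time, without knowing how they respond to cold. Abundant types turn up repeatedly, while scarce ones may never appear. With sixty draws, a class you never saw could still represent about three in sixty, or 5%.

That matters when you want to say how much cold sensitivity the whole skin retains. A few powerful responders could change your answer, so you would add a search with ice held just above warm skin in each genotype.

But look at whom her question is about. She is asking about mechano-heat nociceptors, and she has more than thirty per group, selected independently of their cold responses. Discovering a rare, separate class would leave that comparison unchanged.

So she should go ahead. Within each genotype, she divides the cold-responsive mechano-heat units by all mechano-heat units tested. She compares those proportions and the spike counts, gives confidence intervals that allow for fibers sharing an animal, and states her conclusion for that fiber type.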